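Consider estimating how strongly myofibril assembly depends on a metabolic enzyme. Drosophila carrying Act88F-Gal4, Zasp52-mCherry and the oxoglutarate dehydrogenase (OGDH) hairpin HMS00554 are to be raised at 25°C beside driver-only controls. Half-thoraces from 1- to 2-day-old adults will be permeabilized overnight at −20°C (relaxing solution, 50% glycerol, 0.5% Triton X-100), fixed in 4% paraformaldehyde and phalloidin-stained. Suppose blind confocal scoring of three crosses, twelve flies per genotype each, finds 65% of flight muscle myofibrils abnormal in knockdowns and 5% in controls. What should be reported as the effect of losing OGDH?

Let's start with what the preparation relies on. Glycerol and detergent extraction was developed for muscle whose filament lattice holds together once the membranes are gone, and insect flight muscle is a classic example. Could metabolically impaired muscle be fragile enough to break during processing? The relaxing solution supplies ATP and chelates calcium, so relaxation no longer depends on the fly's mitochondria. We are also scoring actin and Z-disc structure, which survive extraction well. The 5% control rate shows that handling does little to normal myofibrils, and it is unlikely to create defects in another 60% unless they were already structurally unsound.

Next, we rely on the hairpin silencing the intended gene. Off-target effects are a particular concern with long hairpins, which are cut into many different small RNAs. HMS00554 belongs to a short-hairpin collection designed to yield one main guide, so there are far fewer opportunities. Seed matches remain possible, but to explain our result, one would have to suppress another gene enough to disrupt most myofibrils. Meanwhile, the intended target is a central enzyme in an exceptionally oxidative, rapidly growing muscle. OGDH depletion is much the likelier cause, and an independent hairpin or resistant rescue would be ordinary confirmation.

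Finally, we ask whether these could be normally built myofibrils that later wore out. Act88F-Gal4 acts during pupal myofibril growth, and we are looking only a day or two after emergence. That leaves little time for wear and favours a developmental defect, although it doesn't identify which step failed.

We can report that flight muscle OGDH knockdown raised abnormal myofibrils from 5% to 65%, an increase of 60 percentage points, or about thirteenfold. That supports a strong requirement for OGDH in forming normal myofibrils. We should call it the effect of knockdown under these conditions, since some enzyme may remain.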